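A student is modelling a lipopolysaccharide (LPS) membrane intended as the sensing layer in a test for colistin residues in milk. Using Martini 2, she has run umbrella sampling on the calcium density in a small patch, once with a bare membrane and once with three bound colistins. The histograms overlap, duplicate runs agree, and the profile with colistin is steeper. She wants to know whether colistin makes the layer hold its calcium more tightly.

**How do such profiles arise?**

Each window holds the patch near a chosen calcium density. In Martini 2, removing calcium can freeze nearby sugars, ions and water, and colistin brings this on at milder depletion. Her steeper curve could therefore reflect freezing, even if colistin really eases displacement. Duplicates can agree because both froze.

**What should she examine first?**

She should map the time-averaged lateral densities of calcium, LPS core and headgroup water separately, using equal durations in every window. Mobile beads blur, while frozen ones leave sharp spots. Water is the best guide because LPS is slow anyway. She should also plot the mean lipid A phosphate fluctuation, RMSF = √⟨|x − ⟨x⟩|²⟩, against calcium density. A drop below the unbiased bare membrane's value, together with sharpening maps, marks freezing.

**What may she conclude?**

She can compare displacement where both systems stay mobile, although this precaution is unvalidated and needs an atomistic check. If no such range exists, or steepening follows freezing, she cannot separate the two effects.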